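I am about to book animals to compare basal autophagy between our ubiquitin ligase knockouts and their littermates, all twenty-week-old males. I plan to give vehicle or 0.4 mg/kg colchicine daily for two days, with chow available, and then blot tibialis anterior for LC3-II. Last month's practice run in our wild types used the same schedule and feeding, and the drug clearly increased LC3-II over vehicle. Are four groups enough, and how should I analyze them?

A design like yours runs into trouble when fed wild types accumulate no LC3-II under colchicine, leaving any genotype difference potentially hidden. The rise is usual but has not appeared in every lab, which is why each colony needs checking. Your practice run supplied that check, and your question concerns basal flux, so go ahead with the four fed groups.

Use the spread of the practice values to choose animal numbers. Inject intraperitoneally at 0 and 24 hours and take the muscle at 48 hours. Stay at 0.4 mg/kg, since it works for you and 0.6 mg/kg can be lethal.

Put both genotypes on each blot, normalize to a loading control, and confirm that the wild types respond again. For each genotype, take the colchicine average minus the vehicle average, then test the genotype-by-colchicine interaction. Follow up a difference with electron microscopy and LC3 mRNA measurements.

Withholding food during treatment would be justified by a failed positive control or an interest in induced flux. Here it would burden the animals without helping to answer your question.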